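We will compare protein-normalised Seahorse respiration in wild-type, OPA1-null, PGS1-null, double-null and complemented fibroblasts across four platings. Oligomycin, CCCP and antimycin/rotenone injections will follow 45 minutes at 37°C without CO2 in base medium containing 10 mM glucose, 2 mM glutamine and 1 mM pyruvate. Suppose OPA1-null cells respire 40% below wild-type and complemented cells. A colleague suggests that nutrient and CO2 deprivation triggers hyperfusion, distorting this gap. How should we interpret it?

Your colleague's mechanism deserves a look because it would act unevenly. Starvation can elongate mitochondria and help sustain respiration, and that fusion requires OPA1. Wild-type and complemented cells could therefore get a boost that the nulls cannot, and complementation would not expose it.

The trigger is largely missing here, though. With 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, the cells have ample fuel. They do lose serum, if you add none, but starvation hyperfusion is mainly associated with much harsher withdrawal of nutrients. The CO2-free incubation is routine degassing for bicarbonate-free medium, and at pH 7.4 there is little reason to expect it to drive substantial fusion. To create the whole gap, these mild conditions would have to raise control respiration by about two-thirds while leaving the nulls unchanged. Any real contribution is likely to be far smaller, whereas OPA1 loss readily impairs respiration through disordered cristae and reduced mtDNA.

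I would interpret the 40% gap as a real, OPA1-dependent respiratory deficit, supported by its rescue on complementation, and keep the protocol as it is. Subtract the antimycin/rotenone-resistant rate and report basal, ATP-linked and maximal respiration separately. The deficit is per unit of cell protein, so it could reflect less respiratory machinery, poorer function of that machinery, or both. You can then compare the double-null with each single null to ask whether PGS1 loss modifies it.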